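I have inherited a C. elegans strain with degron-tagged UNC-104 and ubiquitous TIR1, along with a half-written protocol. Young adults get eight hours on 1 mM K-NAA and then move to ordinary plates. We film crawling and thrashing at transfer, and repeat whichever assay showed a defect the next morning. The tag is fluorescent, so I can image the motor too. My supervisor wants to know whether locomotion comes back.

Each movie records the end of a chain: the motor is degraded, deliveries stop, and eventually a behaviour suffers. Cargo already at synapses might explain the wait, though that is untested. Since the motor may stay scarce long after transfer, thrashing could look fine at eight hours and fail overnight while crawling improves, or the reverse. This protocol would catch only the improvement.

So my first job is an onset curve for each behaviour. I'll expose young adults continuously for 1, 3, 6, 8, 14 and 24 hours, staggering starts so their ages match at filming. Timings borrowed from larvae or another motor won't do.

Next I'll image the motor after the eight-hour pulse. If it stays low beyond a behaviour's onset time, that behaviour may worsen on ordinary plates. Both assays therefore get run at transfer, 24 hours and 48 hours, beside age-matched controls. I'll also compare untreated tagged worms with and without TIR1 to detect leak.

If a late defect persists while fluorescence is still dim, I can't call it permanent. It may just need more motor.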